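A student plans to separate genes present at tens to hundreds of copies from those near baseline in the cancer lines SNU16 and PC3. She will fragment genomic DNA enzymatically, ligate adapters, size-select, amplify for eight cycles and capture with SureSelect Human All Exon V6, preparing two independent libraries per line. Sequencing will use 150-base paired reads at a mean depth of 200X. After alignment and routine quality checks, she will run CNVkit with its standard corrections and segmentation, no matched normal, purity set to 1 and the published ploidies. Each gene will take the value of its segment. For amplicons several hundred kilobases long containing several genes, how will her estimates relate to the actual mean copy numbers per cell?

Without a normal, she is comparing each amplicon's exons with different exons elsewhere in the genome, so capture and PCR efficiencies won't cancel, and both libraries will share the bias. Individual exons can be off twofold. However, CNVkit corrects for GC content and target edges, and a segment spanning several genes averages dozens of targets. The remaining error should be roughly tens of percent, against a signal of around tenfold to a hundredfold.

The amplified targets also present far more DNA to their baits, which could compress the highest values. Baits are normally in large excess, though, and eight PCR cycles is modest, so any compression should leave them far above baseline.

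Finally, depth is centred on the line's typical copy number, which exceeds two in these cells. Supplying the published ploidy handles that. Even using three when her stock is really four would lower all estimates by only a quarter.

Her estimates should therefore be roughly proportional to the true mean copies per cell, usually within a few tens of percent, and should clearly separate highly amplified genes from those near baseline. The very highest values will be the least exact, but the plan suits her purpose.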